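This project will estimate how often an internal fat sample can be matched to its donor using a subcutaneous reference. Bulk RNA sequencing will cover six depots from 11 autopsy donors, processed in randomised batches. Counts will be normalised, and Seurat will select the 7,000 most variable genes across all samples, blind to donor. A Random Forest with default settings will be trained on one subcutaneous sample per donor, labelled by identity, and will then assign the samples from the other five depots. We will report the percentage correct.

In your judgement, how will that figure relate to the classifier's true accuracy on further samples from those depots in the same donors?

Let's draw the split first. We have 11 subcutaneous samples for training, one per donor, and 55 samples from other depots for testing. The forest never sees the test labels, and guessing would get about one in 11 right, or 9%.

With 7,000 genes and 11 training samples, we might worry about overfitting. The trees will certainly split on some genes that separate the references by accident. But an accident in one subcutaneous sample has no reason to recur in that donor's other depots, so it lowers both the test score and the true accuracy. It doesn't open a gap between them. Chance would give about five correct assignments, and reaching even a dozen by luck would be unusual. We should ignore the out-of-bag error, since a tree that omits a donor's only sample can never predict that donor.

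Next we ask whether choosing genes across all samples leaks information. The test samples do help decide which genes count as variable, but no donor labels are used, and each sample has only a small influence on a list of 7,000. Any optimism should be slight compared with the sampling error. Randomised batches also make it unlikely that the forest is recognising a processing run. Shared postmortem effects may help it match samples, but further samples from these donors would share those too, so they affect why it works without biasing this estimate.

We should therefore expect the percentage correct to be an approximately unbiased estimate of accuracy on further samples from those five depots in the same donors. With 55 assignments, the standard error is roughly five to seven points at middling to fairly high accuracy, and the true figure could lie on either side. If we mean internal fat specifically, we should also give the results by depot.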